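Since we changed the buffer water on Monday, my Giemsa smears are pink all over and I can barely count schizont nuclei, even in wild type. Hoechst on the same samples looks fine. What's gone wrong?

Your new water has most likely made the stain too acidic. At low pH, eosin dominates and the azure dyes bind poorly, giving pink smears with faint chromatin. The normal Hoechst says the parasites are fine.

Check the pH of the finished buffer, aiming for 7.2. Purified water absorbs carbon dioxide and often sits below 6, so weak or omitted buffer shows quickly. Remake it with pH 7.2 tablets, or about 1.0 g anhydrous disodium hydrogen phosphate and 0.7 g potassium dihydrogen phosphate per litre, then adjust the pH. Stain methanol-fixed smears in freshly diluted 10% Giemsa for 10 to 15 minutes.

If the pH was already right, suspect the rinse, since a long wash in unbuffered water strips the blue. A few seconds in buffer is enough.

To confirm, stain two wild-type smears side by side, one with your remade buffer and one with buffer from the old water source or a neighbouring lab. If only yours stays pink, switch water. If both do, try another bottle of Giemsa and fresh methanol.

This week's slides can probably be rescued. Remove any oil, destain briefly in methanol, dry and restain, trying an expendable one first. Meanwhile, Hoechst is fine for counting segmented schizonts. In any arrested before segmentation, one nucleus may hold several DNA spots, so record those as Hoechst foci and count nuclei on the restained smears.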